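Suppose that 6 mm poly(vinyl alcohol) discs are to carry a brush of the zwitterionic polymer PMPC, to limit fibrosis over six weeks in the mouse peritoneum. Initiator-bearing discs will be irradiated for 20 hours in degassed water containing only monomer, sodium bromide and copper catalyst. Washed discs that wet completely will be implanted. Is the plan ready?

Nothing in this recipe restrains growth. Many processes give their best product under moderate drive, and deteriorate beyond it. Gourd seeds soaked in bacteria that deliver a gene-silencing construct, for instance, yield fewer silenced seedlings from a dense suspension, possibly because of stress.

Here the excess is chain length. The brush can reach micrometres, and the wetting test will select just such discs. These can provoke far more fibrosis than bare gel, probably because they are rough, so a useful chemistry might be abandoned.

The plan needs changing, because a brush of about ten units stays smooth and can prevent encapsulation. Add 50 mM sacrificial initiator, 2-hydroxyethyl 2-bromoisobutyrate, to 500 mM monomer. Expect an almost unchanged contact angle. Accept discs that show surface phosphorus and are no rougher than bare gel by optical profilometry, and implant them alongside uncoated controls.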